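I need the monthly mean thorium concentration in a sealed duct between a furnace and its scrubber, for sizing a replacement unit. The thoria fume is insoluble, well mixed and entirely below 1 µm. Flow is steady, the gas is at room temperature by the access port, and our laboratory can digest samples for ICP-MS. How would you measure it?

Thorium on filters brings mineral sands to mind, where urine or lung measurements can imply three to four times the intake estimated from air. That gap probably arises as inlets miss coarse grains, and as job averages and assumed breathing rates are applied to real people.

Those errors need large particles or a person whose intake is being inferred, and you have neither. Submicron fume follows the gas into a probe, and concentration is itself the quantity you want.

Ordinary filter sampling will do. Draw a metered volume through a membrane filter at the port, on runs spread across the month. Digest completely, subtract a filter blank, divide thorium mass by gas volume, and report the time-weighted arithmetic mean.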